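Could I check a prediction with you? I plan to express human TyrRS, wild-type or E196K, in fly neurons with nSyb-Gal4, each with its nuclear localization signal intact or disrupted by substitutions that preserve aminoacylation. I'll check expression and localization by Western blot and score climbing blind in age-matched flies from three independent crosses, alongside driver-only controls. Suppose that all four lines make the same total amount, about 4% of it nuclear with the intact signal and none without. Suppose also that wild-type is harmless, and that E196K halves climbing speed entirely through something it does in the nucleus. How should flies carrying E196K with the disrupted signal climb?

If E196K does all its damage in the nucleus, keeping it out should remove the defect, provided the substitutions do no harm themselves. They preserve aminoacylation, and your wild-type line with the disrupted signal will show whether they have any effect of their own.

The excluded protein has to go somewhere, though, so could a higher cytoplasmic dose muddy the comparison? With equal totals, the cytoplasmic share rises from 96% to 100%, an increase of only about 4%. Climbing would have to be extraordinarily sensitive to dose for that to matter, and on your assumptions cytoplasmic E196K doesn't cause the defect anyway. The nuclear pool, meanwhile, goes from enough to halve climbing speed to nothing, so that is the change the flies will respond to.

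Flies carrying E196K with the disrupted signal should therefore climb normally, matching the driver-only controls and both wild-type lines, at about twice the speed of flies carrying E196K with the signal intact.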